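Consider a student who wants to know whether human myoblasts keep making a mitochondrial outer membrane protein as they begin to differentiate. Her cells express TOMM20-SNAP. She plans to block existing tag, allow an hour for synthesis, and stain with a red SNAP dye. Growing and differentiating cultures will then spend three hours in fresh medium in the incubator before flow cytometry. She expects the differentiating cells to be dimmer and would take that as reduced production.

The three warm hours between staining and measurement give the cells time to degrade the very protein she wants to count.

Question 1. Would dimmer cells demonstrate reduced production?

They would not, because they might have started bright. In activated mouse CD8+ T cells carrying OMP25-SNAP labeled with pH-sensitive Oregon Green, essentially all once-divided cells show new protein at first, yet a subset loses that signal through autophagy after two hours or more at 37°C. Her cells, reporter and dye differ, so this is a reason to check her washout before trusting it.

Question 2. How should she check it?

She should block, allow synthesis and stain as planned, taking tag-negative and freshly blocked cells through the same handling. As a precaution, she should do the last washes at 4°C and hold the cells on ice. The essential step is to measure live cells from each culture immediately. They should be clearly brighter than both controls, and she should first try additional washes or a lower dye concentration if they are not.

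Parallel samples go straight back to 37°C with bafilomycin A or vehicle, taking the T cell dose of 20 nM as a starting point. She should read them at 30 and 60 minutes and at her intended three hours. Two hours with and without 1 µM CCCP is the corresponding positive control for loss.

Question 3. Which reading should she report?

For each culture, she calculates S(t) by subtracting the time-matched tag-negative median from the sample median. The retained fraction is S(t)/S(0). A larger fraction with bafilomycin indicates lysosome-dependent loss, even when some decline persists. A specific signal that stays stable in both vehicle-treated cultures would justify her original washout. Until she has seen that stability, she should compare production using the earliest clean reading and interpret the three-hour sample as a chase.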